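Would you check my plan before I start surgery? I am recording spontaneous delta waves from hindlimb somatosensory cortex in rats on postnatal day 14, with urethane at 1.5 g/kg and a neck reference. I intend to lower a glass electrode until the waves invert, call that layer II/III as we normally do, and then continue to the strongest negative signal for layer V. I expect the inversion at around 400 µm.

Your rats are only 14 days old, so both labels would be wrong. At P14–16, delta reverses gradually around 750–900 µm, in layers IV–V, and is most negative in layer VI. The 400 µm reversal and layer V maximum are adult features. Layer thickness is already adult-like, but middle-layer synaptic currents are immature, so scaling down makes matters worse. Expect positive waves at 400 µm and possibly no clear deep peak. These depths rest on few animals, so profile several pups with a linear probe and assign layers from marked tracks.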